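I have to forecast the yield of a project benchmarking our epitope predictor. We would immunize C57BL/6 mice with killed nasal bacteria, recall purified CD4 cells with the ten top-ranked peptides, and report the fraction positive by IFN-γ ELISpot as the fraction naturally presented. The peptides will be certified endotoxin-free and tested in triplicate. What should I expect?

Spurious spots from endotoxin in the peptides come to mind first, but the certification deals with that. The real difficulty is that we would treat silence about one component of a complex stimulus as proof of absence. Responses with many targets probably leave most of them with very few cells apiece. Our ten would be vying with the rest of the bacterial proteome, so I expect few hits, possibly none, though I can't justify a number. Even an epitope good enough for a tetramer can score negative, and we would blame the predictor.

I'll propose expanding the cells with peptide first, and testing natural presentation afterwards. Each group would receive 100 µg of one peptide with 25 µg LPS in incomplete Freund's adjuvant. On day 12, its CD4 cells, with irradiated splenocytes, would meet whole killed bacteria in some wells and peptide alone in others. A prediction counts as confirmed when both responses, minus no-antigen background, exceed those of adjuvant-only mice.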